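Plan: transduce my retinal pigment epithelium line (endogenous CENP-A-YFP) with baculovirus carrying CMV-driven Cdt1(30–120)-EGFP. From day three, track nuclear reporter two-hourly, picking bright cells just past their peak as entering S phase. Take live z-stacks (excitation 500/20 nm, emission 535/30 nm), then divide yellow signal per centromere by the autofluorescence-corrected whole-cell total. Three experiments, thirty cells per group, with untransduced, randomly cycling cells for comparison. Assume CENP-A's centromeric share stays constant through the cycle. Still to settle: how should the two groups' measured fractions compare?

Let's write the fraction on the board, with centromere signal on top and whole-cell signal underneath. If the true share is constant, the groups should match unless something besides cell cycle stage differs. Here one group has received both a virus and EGFP.

We can take the virus first. Baculovirus doesn't replicate in mammalian cells, and this Cdt1 fragment lacks licensing activity. Some stress is possible, but it would have to redistribute a very stably bound histone in cells that are still cycling, so we expect little effect.

Now we draw EGFP's spectra over our filters. We excite at 490 to 510 nm, right beside its peak, and collect at 520 to 550 nm, which captures much of its emission. Each EGFP therefore gives a signal of the same order as a YFP. To inflate the total by 10%, we would need only roughly one or two reporter molecules per ten CENP-A molecules. CENP-A is scarce, and a CMV-driven reporter could easily outnumber it severalfold. Degradation in S phase won't rescue us, because we deliberately pick bright cells just past their peak.

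Does that error cancel? The reporter spreads through the nucleus, so local background subtraction removes it from each spot, while all of it stays in the whole-cell total. The autofluorescence correction doesn't remove it, and the comparison cells have none. If reporter signal equals CENP-A signal, our fraction halves, and if it is nine times larger, our fraction falls tenfold. Skipping local subtraction would merely contaminate the numerator too.

So we expect the transduced group to show a lower fraction, probably severalfold lower, falsely suggesting that centromeres hold less of the CENP-A at S phase entry. We should switch to Cdt1(30–120)-mCherry or a far-red version, and image reporter-only cells lacking YFP to confirm that the yellow channel is clean. The two groups should then agree.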